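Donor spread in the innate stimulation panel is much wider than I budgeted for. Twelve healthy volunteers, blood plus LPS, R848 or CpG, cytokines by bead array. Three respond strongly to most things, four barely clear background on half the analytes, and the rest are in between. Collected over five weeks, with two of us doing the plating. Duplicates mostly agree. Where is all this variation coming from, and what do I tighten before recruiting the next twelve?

Much of it is probably real donor biology, including cell counts. Agreeing duplicates clear the pipetting, but not day or operator effects. Plot responses by date, operator, bead run and time to plating, since clustering there points to handling.

Before recruiting, I would tighten these:

1. Draw at the same morning hour, plate within two hours, and fix the incubation time.
2. Get a differential count to normalize to monocytes, and record recent illness and medication.
3. Use single-use agonist aliquots and one lot of medium and heparin tubes.
4. Assay supernatants together with a pooled control, diluting less for weak analytes.

Rebleed two high and two low responders, with both of you plating each. If the ranking holds, the spread is biological, so recalculate your sample size from the log-scale variance.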